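# Adjusting a dengue model for prevalence at a new site

## Can I estimate prevalence without confirmed diagnoses?

Not reliably. When logistic models using age, white cells and platelets move between Southeast Asian fever populations, expectation-maximisation (EM) typically overestimates prevalence by about a fifth of its true value, and individual errors can be much larger. Confusion-matrix inversion overestimates slightly more and can give values outside 0–100%. Averaging unadjusted predictions has little overall bias, but can still miss badly at a given site.

EM and inversion are designed for label shift, where prevalence changes but predictor distributions within cases and non-cases stay the same. They may mistake other site differences for prevalence changes, but this has not been shown. Sampling noise or a poorly calibrated original model could also be responsible, and such a model would need refitting even with the right prevalence.

## What should I do instead?

Use the model on ages covered in training. A model trained on children can rank all-age patients little better than chance, although an adult model can rank children well.

Prevalence differences cause part of the miscalibration after transfer, so adjust each prediction p using the confirmed local prevalence π and the training prevalence t:

logit(q) = logit(p) + logit(π) − logit(t)

Here q is the adjusted probability, and logit(x) = ln[x/(1 − x)]. With the true prevalence, expect better fit in roughly seven transfers out of ten.

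If π is unknown, first try testing consecutive eligible patients regardless of their scores. A 95% margin of d requires n = 3.84π(1 − π)/d² patients, so about 100 give ±10 percentage points and 400 give ±5.

## How do I check that it works here?

Score at least 100 consecutive patients of suitable age with confirmed diagnoses. Compare cross-validated deviance (−2 × log-likelihood) and calibration with and without adjustment, estimating π without the held-out patients. Keep the adjustment only if deviance falls. If miscalibration remains, first try refitting the intercept and slope on logit(p). Without diagnoses, treat the probabilities as uncalibrated.

Imported decision thresholds often unbalance sensitivity and specificity, sometimes even with matched ages. If yours does so in these patients, first try retuning it on their scores.

## How far does this advice reach?

The benefit is known for prevalence taken from the whole population being scored. It is not established for small samples, earlier records or other diseases.

If you only need to rank patients within one site, use unadjusted predictions, because adjustment leaves their order unchanged. If you need probabilities, take prevalence from confirmed local diagnoses.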